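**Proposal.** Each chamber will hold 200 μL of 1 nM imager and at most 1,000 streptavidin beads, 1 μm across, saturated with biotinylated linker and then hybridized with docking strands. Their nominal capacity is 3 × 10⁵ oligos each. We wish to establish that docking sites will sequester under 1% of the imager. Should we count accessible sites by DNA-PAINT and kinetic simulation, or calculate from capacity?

**Review.** A surface's rated load is being offered in place of its working sites, and the two part company if molecules are absent or inaccessible. These very beads may have only hundreds of usable sites, about a thousandfold below the rating, with crowding as an untested explanation. That would wreck a prediction of event rates.

Your question, though, asks only for a ceiling, and any shortfall makes sequestration smaller. Use the calculation. At full capacity, the chamber contains 3 × 10⁸ sites and about 1.2 × 10¹¹ imagers. Even with every site occupied, only 0.25% of the imager would be bound. State that as the upper limit and proceed with the chambers as designed.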